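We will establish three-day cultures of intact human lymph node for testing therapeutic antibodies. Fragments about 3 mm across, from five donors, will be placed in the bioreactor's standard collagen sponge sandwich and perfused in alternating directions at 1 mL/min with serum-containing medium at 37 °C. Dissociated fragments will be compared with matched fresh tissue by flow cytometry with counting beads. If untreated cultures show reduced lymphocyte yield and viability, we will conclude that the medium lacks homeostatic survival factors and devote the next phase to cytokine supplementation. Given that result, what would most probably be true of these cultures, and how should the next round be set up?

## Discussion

Lymphocytes do depend on IL-7 and BAFF, so a shortage of survival factors is plausible. But intact fragments bring along the stromal cells that make these factors, and many resting T cells survive three days in serum even without them. I doubt starvation would dominate so early.

Could the centers become hypoxic? Three millimeters is too thick for diffusion alone. Perfusion should ease that, although medium bypassing the tissue could leave some central death. Dissociation also kills cells, but the matched fresh tissue controls for much of that loss.

Then I consider what the flow does to this particular tissue. Unlike cells in an epithelial fragment, lymphocytes are motile and only loosely held in a reticular mesh. Cutting opens that mesh, and the pores of a collagen sponge are far too large to contain them. At 1 mL/min, more than four liters pass back and forth through the chamber over three days. I would expect this to rinse out living cells and mechanically disturb the niches supporting those that remain. Dead cells trapped inside would become a larger share of the residue, so both yield and viability could fall in perfectly adequate medium. Counting beads in the tissue digest cannot distinguish departure from death.

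Most probably, then, these cultures would be depleted and damaged by direct perfusion. I am moderately confident of that, and surer about washout than about the cause of the lower viability. I would postpone cytokines and make two changes. I would embed the fragments in a thin layer of soft, low-melting agarose, which should shield them while admitting nutrients and antibodies, and compare them with standard sandwiches from the same donors in unchanged medium. I would also count live and dead cells in the circulating medium and sponges. Abundant lymphocytes outside unprotected fragments, with better retention and viability after embedding, would confirm that the tissue needs physical protection.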